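In unbuffered leaf extracts, arogenate can turn into phenylalanine, the very compound being measured. Mild acidity is enough to do it, and plants that accumulate this precursor consequently appear richer in phenylalanine than they are.

Likewise, PCR of unspliced plant bZIP60 template can generate a small peak at the spliced position, probably because a double hairpin upsets copying. The peak is reproducible, yet no splicing produced it. Both signals originate in sample handling.

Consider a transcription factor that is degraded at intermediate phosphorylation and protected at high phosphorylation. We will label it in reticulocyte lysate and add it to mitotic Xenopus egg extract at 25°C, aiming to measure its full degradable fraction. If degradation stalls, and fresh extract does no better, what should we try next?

When a result survives a change of assay reagents, examine any earlier reactive step, which may have altered the input. Translation here occupies the place of extraction or amplification. Lysate kinases can phosphorylate the factor, so that more becomes hyperphosphorylated before it can be destroyed, and the degradable fraction reads low.

The next experiment is therefore to reset the substrate. Expose one portion to bead-bound alkaline phosphatase for 30 minutes at 37°C, checking that it collapses to the fastest band. Desalt it and an untreated portion on spin columns, which retain the beads. Add 2 µL of each to 18 µL of the same extract. If earlier phosphorylation contributed to the stall, the treated portion should degrade further.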